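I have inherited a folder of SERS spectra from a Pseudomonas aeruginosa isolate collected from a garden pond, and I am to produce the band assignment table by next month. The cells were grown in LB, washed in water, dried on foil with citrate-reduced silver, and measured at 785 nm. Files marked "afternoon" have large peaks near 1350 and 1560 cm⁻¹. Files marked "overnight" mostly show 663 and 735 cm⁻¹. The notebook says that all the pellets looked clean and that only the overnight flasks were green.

My first instinct is to assign everything to purines, since the cells were washed and the green flasks gave ordinary nucleobase bands. But the silver probably sees whatever the cells held at harvest, because drying kills most of them and appears to release their contents. Broth colour only tells me what has accumulated outside. Pyocyanin can dominate at about 6 hours and be insignificant at both 3 and 24 hours, so the afternoon files are my pigment candidates.

Above all, I need a growth series with the right standards.

1. I will inoculate at an optical density of 0.15 and harvest at roughly 3, 6 and 24 hours, checking that these represent early exponential, late exponential and stationary phase.
2. I will bring each harvest to an optical density of 0.3 and plate it. A severalfold excess of cells can reshape the spectrum, probably through competition for silver, and rescaling will not repair that.
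3. Cells from 1 mL get three water washes and 80 µL of colloid. I will dry 10 µL drops on foil for 90–180 minutes.
4. I will measure the ring with a 60 µm spot or average many positions.
5. I will match complete patterns against pyocyanin, guanine, adenine and uracil on this colloid. My guides are 1350, 1560 and 1600 cm⁻¹ for the pigment, and 663, 735 and 799 cm⁻¹ for the three bases respectively.
6. My controls will be colloid alone, sterile LB, filtered final wash, and supernatant from cells mixed with colloid but never dried. If only dried cells give the bands, that favours release over carry-over.
7. I will collect triplicates on three days and report assignments for a stated, reproducible harvest time.

Not every isolate shows the pigment, and its intracellular origin is an inference, so my table must rest on these checks.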